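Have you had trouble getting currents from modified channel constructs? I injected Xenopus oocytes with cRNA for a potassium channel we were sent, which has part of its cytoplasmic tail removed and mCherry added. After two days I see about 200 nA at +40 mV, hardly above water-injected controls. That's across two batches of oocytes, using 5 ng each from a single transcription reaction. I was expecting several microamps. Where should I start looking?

Start with the construct, since potassium channel tails often carry export or assembly signals, and mCherry can interfere with either. Your single cRNA prep is the next suspect.

- Sequence the plasmid, and ask the sender what currents they got and whether it needs a partner subunit.
- Check the cRNA on a denaturing gel. Remake it capped, from template linearised beyond the poly(A) stretch.
- Inject 5 and 25 ng alongside wild-type cRNA made in parallel, then record on days three to five.
- Image mCherry by confocal. No signal suggests poor RNA or translation, while a bright rim suggests channels at or near the surface that aren't conducting. Yolk can hide retained protein, so blot if they look dark.

If only wild type works, restore the tail or move the tag.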